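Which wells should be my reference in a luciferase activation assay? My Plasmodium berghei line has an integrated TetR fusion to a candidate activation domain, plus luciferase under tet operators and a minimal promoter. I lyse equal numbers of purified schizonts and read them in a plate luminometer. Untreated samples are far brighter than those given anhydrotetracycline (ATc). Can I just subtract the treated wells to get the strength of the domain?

Your reference should be untreated wells of a matched TetR-only line. The subtraction you propose measures the effect of the entire DNA-bound protein. TetR without a domain can drive expression in P. berghei, so nearly all that light could be unrelated to your candidate, even one that works in a related parasite. Reading luminescence leaves this problem intact.

Make both lines single-copy, sharing the locus, promoters and luciferase, and verify comparable TetR protein levels. Plate equal numbers of stage-matched parasites, grown with and without ATc. Include wild type as background, a fusion without operators to check that the signal depends on them, and constitutive luciferase as a yardstick.

Using mean untreated counts, fold activation is (fusion − wild type) / (TetR-only − wild type). When TetR-only barely clears background, quote fusion minus TetR-only. That may happen, as the baseline has only been established for one reporter design.

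Credit the domain only if the fusion is significantly brighter than TetR-only over independent parasite preparations. Your treated wells then answer a separate question, namely how tightly expression shuts off.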